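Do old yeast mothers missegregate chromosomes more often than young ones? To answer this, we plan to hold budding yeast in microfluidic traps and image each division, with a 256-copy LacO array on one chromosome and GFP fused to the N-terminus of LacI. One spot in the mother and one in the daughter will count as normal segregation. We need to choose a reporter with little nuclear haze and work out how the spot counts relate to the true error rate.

A hasty count would mistake invisible spots for lost chromosomes. If each spot is detected independently with probability p, a normal division looks normal with probability p². False errors therefore affect a fraction 1 − p² of normal divisions, about a fifth when p is 0.9.

At a fixed background, p depends on spot brightness. Clearing the haze with the CLN2 degron leaves these spots some 15 times fainter than weakly expressed stable GFP-LacI gives at comparable background, which drives p down. To keep p high and the haze low, express degron-free GFP-LacI from the weak REV1 promoter.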